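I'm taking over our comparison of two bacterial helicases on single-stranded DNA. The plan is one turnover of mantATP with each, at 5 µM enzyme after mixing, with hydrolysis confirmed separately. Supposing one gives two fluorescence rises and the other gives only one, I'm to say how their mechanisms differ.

One fewer rise wouldn't prove one fewer step. Mant might be insensitive in that helicase, or product release might cancel the rise.

I'll measure mantADP's Kd for each enzyme-DNA complex and estimate the share retained as 5/(5 + Kd), with Kd in µM. Where the rise is missing, I'll try a different hydrolyzable analog whose diphosphate stays on. Any slow rise goes ahead of cleavage only if ATPγS with the matching label preserves it while measurably staying essentially uncleaved.

I won't report different mechanisms from the mant phase count alone.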